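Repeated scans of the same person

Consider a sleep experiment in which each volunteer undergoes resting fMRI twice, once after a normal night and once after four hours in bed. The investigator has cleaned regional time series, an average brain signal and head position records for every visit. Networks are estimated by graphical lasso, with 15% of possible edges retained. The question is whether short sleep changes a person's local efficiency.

Most analysts would first include the average signal as an additional variable, trusting partial correlation to absorb shared artefacts. This leaves motion dependence essentially untouched, so restlessness at one visit can resemble a sleep effect. The estimator is vulnerable at approximately 5–25% density, becoming fairly robust only in denser networks.

Instead, reduce the dependence before estimation. Within each visit, fit region = intercept + slope × average signal, and give graphical lasso the residuals. Retain the original analysis, because regression can distort contrasts. The benefit is unconfirmed for repeated measures, so plot efficiency changes against displacement changes under both pipelines.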